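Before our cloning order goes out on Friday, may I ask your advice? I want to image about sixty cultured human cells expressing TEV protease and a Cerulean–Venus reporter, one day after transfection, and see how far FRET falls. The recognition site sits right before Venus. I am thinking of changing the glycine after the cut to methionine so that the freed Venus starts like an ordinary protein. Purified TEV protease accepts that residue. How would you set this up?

Keep the glycine, and insert FLAG directly after it. Despite what the purified enzyme tolerates, methionine at that position, P1′, nearly abolishes cleavage of this reporter in HeLa cells. Simply going back to the canonical site is not enough either. It is only partly cut overnight, even with plenty of protease, so expect over half the FRET to persist and some Venus to be lost relative to Cerulean.

Glycine followed by FLAG gives nearly complete cleavage with much less protease plasmid. It also preserves the freed Venus, which will carry the tag.

Use the human codon-optimized, C-terminally truncated protease with S219V, T17S, N68D and I77V. Transfect roughly 500,000 cells in a 12-well plate with 100 ng each of protease and reporter plasmid, alongside a reporter-only well. Leave them overnight at 37°C in 5% CO2, then move them to collagen-coated glass two hours before calibrated three-cube imaging. Your sixty cells should cluster near zero FRET, with a donor-to-acceptor ratio near one.

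On Friday, order the version with the glycine retained and FLAG between it and Venus.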